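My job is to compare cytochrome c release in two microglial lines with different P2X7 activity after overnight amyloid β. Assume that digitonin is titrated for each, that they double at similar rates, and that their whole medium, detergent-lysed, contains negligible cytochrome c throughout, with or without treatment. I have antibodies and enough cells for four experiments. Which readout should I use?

Detergent damage to mitochondria is the obvious worry, but the separate titrations cover that. More interesting is whether I can read entry from a pool's size, which fails when exit differs between groups. Blocking nucleoside transporters can inflate cellular uridine readings, possibly by trapping it. Amyloid-treated microglia, for their part, appear to export cytochrome c in microvesicles with P2X7-dependent loading, which can reverse a cytosolic ranking and calls for measuring mitochondrial loss and vesicles.

That requires appreciable cytochrome c to end up outside. Lysed whole medium includes any vesicle cargo, and it holds next to none in any group, so the usual fractionation is adequate. I'll blot equal cell equivalents of cytosol (C) and mitochondria (M), calculate C/(C + M), and compare the treatment-induced increases across the four experiments.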